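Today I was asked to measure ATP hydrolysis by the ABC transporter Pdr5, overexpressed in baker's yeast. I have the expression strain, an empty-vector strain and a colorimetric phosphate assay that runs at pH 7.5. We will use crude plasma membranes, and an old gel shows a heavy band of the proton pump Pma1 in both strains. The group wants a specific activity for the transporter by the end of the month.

Vanadate inhibits both proteins, so it cannot tell me which one released the phosphate. My best tool is handling. Glucose starvation takes away around four fifths of Pma1 activity, and frozen storage roughly halves it, even in glycerol. Combined, they can make the pump undetectable. To study Pma1 I would need fresh, unstarved membranes, but here I want that loss.

First, I will hold both strains in ice-cold water for an hour and prepare membranes, setting aside portions for protein assays and gels before freezing.

Second, I will store them at −20 °C in 20% glycerol for about a week and thaw them once. Storage times must match, since the transporter can itself lose up to about half its activity.

Third, I will check the suppression in the empty-vector membranes, with a fresh, unstarved empty-vector preparation as my positive control. Parallel wells get no inhibitor, 400 µM vanadate or 40 µM oligomycin. Pma1 activity is (total − rate with vanadate) − (total − rate with oligomycin). Leftover vanadate sensitivity need not mean the pump survived, because all of it may be oligomycin-sensitive background. A corrected value within replicate scatter means undetectable, though it does not prove complete inactivation. This formula would fail in membranes carrying an oligomycin-resistant transporter variant.

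Fourth, I will size the reaction using nmol phosphate = specific activity × mg protein × minutes. With 10 µg for 60 minutes at 30 °C, every 10 nmol/min/mg gives 6 nmol. My standards will span 0–100 nmol, with several below 10.

Finally, I will subtract the rate of identically handled empty-vector membranes from that of the Pdr5 membranes.

The expected losses rest on one strain lineage, and purer membranes, −80 °C storage or a pH near 6 could leave more pump activity. I will therefore compare fresh and thawed portions of my first preparation.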